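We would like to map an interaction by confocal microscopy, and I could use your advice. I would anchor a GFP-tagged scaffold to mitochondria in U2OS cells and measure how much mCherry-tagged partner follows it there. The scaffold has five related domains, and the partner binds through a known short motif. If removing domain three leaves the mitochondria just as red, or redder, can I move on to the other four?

Red signal on mitochondria reflects how much scaffold is there and everything on it that the partner can reach. It can therefore survive the loss of a real site. In COS-7 pulldowns of overexpressed proteins, removing talin1's R8 domain actually raises Caskin2 recovery, though R8 binds Caskin2 directly. Similar behaviour would make you discard domain three wrongly.

Image anchored GFP, intact scaffold and the deletion, each with normal and motif-disabled partner. Choose cells with similar partner expression, subtract background and divide mitochondrial red by green. A drop supports a contribution from domain three. Recruitment of the motif mutant suggests stickiness or another interface. If motif-dependent recruitment holds or rises, anchor each domain separately to look for sites.

"Can I count on that to settle it under the microscope?"

No. The example comes from pulldowns, and recruitment in cells can be indirect. Motif-dependent binding between purified partner and purified, unmutated domain three would establish direct contact. Clone that domain now, and keep it in play until you have tested it.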